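Assembly assays are supposed to tell us whether a variant cullin, the scaffold of a complex that tags proteins for destruction, still works. But a variant can assemble normally and leave its target undegraded, probably in part because the complex grips it poorly.

Chemists likewise measure particle size to see whether heating a polymer has made nanogels. The size can be right, yet the particles dissolve on cooling, possibly because the crosslinker stayed outside. Each test stops short of a step that can fail.

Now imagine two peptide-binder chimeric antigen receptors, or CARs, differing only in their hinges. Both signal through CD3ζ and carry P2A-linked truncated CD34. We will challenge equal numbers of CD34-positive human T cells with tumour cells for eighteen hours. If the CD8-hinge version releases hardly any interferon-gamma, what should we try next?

Ask where our own test stops, because everything beyond that point gets undeserved credit. CD34 is our assembled complex, our well-sized particle. It establishes transduction, and if the receptor never builds up, we could discard a perfectly good hinge.

That can happen to one construct and spare its close relative, despite good marker staining, and nobody knows why. The peptide is difficult to stain, so blot for cytoplasmic CD3ζ before you normalize again. If endogenous CD3ζ is clear at 16 kDa but the heavier CAR band is faint, call it an expression failure. Sequence the plasmid and test without the marker cassette. Should expression and function return, compare both hinges in that format.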